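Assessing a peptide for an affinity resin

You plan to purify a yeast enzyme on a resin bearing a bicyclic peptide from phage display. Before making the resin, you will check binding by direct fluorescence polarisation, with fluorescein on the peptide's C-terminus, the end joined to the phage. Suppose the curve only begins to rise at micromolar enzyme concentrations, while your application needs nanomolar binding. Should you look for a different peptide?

Do not replace the peptide on this curve alone. A low nanomolar bicycle can read as micromolar with fluorescein on its phage-fused C-terminus, while looking a hundredfold or more tighter with the dye on its N-terminus. Whether that extends beyond one TATA-cyclised ligand of E. coli penicillin binding protein 3 is unsettled, so check your own case.

1. Obtain the unlabelled peptide and measure its affinity by surface plasmon resonance (SPR). This is the deciding measurement.

2. Accept the value once the reference-subtracted curves fit well and independent runs agree.

3. Compare it with the polarisation estimate. Differences in technique, buffer and temperature can account for a small mismatch, so look for a large one.

4. If you still need a tracer, make the N-terminally labelled form and titrate both conjugates on one plate, with the same enzyme and buffer. Use the better one, provided it comes reasonably close to the unlabelled affinity. If neither does, redesign the label.

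5. Test the resin attachment separately. A poor fluorescent conjugate does not rule out joining the peptide to something else.

Why would a small dye cause trouble where a whole phage did not? The cause is not known. The dye or its linker might clash with the target or distort the peptide. Alternatively, the particular preparation could be faulty, or the dye might remain so mobile that binding barely changes its polarisation. A weak curve does not distinguish these possibilities, and you can choose a tracer without doing so.

If SPR also shows weak binding, the label is not the explanation, and you should find another peptide. If SPR shows the nanomolar affinity you need, keep this one and make a small test batch of resin.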